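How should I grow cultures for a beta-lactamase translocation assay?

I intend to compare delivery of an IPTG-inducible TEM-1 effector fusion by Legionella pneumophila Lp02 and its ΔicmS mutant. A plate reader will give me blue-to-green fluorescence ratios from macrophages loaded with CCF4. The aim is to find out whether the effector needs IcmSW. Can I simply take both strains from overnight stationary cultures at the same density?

The blue signal appears when fusion protein passes through Dot/Icm and cleaves the dye in the host cytosol. It therefore reflects the condition of the transporter as well as the needs of your effector. In stationary phase, ΔicmS cells lose some of the coupling protein DotL, whereas wild type holds it steady. Your matched overnights would differ in two proteins, and an independent effector could look dependent, whichever reporter you use.

Add IPTG in early exponential phase, allow about 2.5 hours, and collect both strains in late exponential phase according to your own growth curve. Dot/Icm is already active then. Run RalF as the independent control, SdeA as the dependent control and a secretion-deficient strain for background. Check by blot that each fusion is equally abundant in both strains.

Working within the assay's linear range, calculate (mutant ratio − background) / (wild-type ratio − background). If RalF is well below one, examine DotL, viability and the strain before going further. If RalF is near one and SdeA is far lower, read a low value for your effector as IcmSW dependence.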